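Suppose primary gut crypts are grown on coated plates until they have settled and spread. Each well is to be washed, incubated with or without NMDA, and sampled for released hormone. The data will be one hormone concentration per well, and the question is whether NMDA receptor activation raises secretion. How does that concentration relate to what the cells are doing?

A quick reading could mistake lost cells for weak secretion. At fixed volume and time, concentration reflects crypts remaining multiplied by release per crypt. Unblocking NMDA receptors usually means omitting Mg²⁺, which can rapidly detach established crypts, changing the first factor. So measure that factor separately. Run spare wells through the assay at 0 and 1.2 mM Mg²⁺, identically handled, and calculate crypts attached afterwards divided by crypts attached before. If retention falls only at zero, try the lowest concentration they tolerate, or use GLUTag cells, which tolerate Mg²⁺-free buffer.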